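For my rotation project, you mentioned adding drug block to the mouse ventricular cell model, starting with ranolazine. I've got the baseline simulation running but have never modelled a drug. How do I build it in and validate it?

Start with simple pore block, multiplying each affected conductance by 1/(1 + (D/IC50)^h), where D is drug concentration and h is 1. Reasonable ranolazine IC50s are 6 µM for late sodium current, 12 µM for IKr and 300 µM for peak sodium and calcium currents, although estimates vary with protocol. Check that your model actually has appreciable late current, and if not, add about 0.1 to 0.5% of peak.

Confirm that zero drug reproduces baseline, then pace to steady state at 1 Hz with 1, 3, 10 and 30 µM. Validate against published mouse recordings you haven't fitted. Your model will probably shorten APD90, but in real mouse myocytes expect prolongation at 30 µM, even with enhanced late current. Mouse IKr is too small to explain this, so explore block of other potassium currents, labelled as a hypothesis. Check your late current against the more selective eleclazine (10 µM), which should shorten APD90 even in normal cells.

If you need rate dependence, move to state-dependent binding, since fixed scaling misses ranolazine's stronger sodium block during fast pacing.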